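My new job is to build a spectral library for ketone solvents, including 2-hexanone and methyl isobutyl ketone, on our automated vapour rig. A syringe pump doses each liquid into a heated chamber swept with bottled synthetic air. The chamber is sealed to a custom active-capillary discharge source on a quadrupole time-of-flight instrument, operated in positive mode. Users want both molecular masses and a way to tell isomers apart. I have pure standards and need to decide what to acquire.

These spectra arise when discharge ions react with the vapour, and the water content decides which ions do the work. Bottled air may hold just a few ppm. I might expect NO⁺ adducts to take over, but the dominant reagent can be m/z 29, probably N₂H⁺, which still donates protons.

The energy available is PA(ketone) − PA(N₂), with PA meaning proton affinity. That is about 810–840 minus 494, or 320–350 kJ/mol, whereas hydronium supplies just 120–150. My ketones could fragment almost completely with the collision energy off, and total ion current could drop more than tenfold. A single dry library would give users few molecular masses.

First, I will acquire a blank from about m/z 10, checking that the ion optics transmit such light ions. A group at 29, 30 and 32 means dry chemistry, and 37 with 55 means humid chemistry. Once a ketone is present, accurate mass will separate the water cluster at 55 from C₄H₇⁺.

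Second, I will route about three quarters of the gas through pure water, keep that constant and wait at least eight minutes. MH⁺ and its hydrate will provide the molecular masses.

Third, I will go back to dry gas without touching the source, wait for steady reagent ions and record a separate library. I expect 45 and 55 from the straight chain, while branching may favour 59, 41 or 43.

Fourth, I will fragment humid MH⁺ in argon, beginning around 20 V. Agreement with the dry peaks, plus little McLafferty signal at 58, would support dissociative protonation.

Finally, I will pass selected 29 into CO₂ at zero collision energy. Its affinity of 541 lies between those of N₂ and CO (594), so seeing 45 supports N₂H⁺ without ruling out some HCO⁺.

The evidence comes from one instrument and few compounds, so I must verify this on our rig and after any change in interface voltage.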